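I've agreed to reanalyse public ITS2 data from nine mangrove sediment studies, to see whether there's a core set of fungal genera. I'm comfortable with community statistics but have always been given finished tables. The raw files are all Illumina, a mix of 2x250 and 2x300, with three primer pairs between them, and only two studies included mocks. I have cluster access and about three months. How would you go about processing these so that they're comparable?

I'd process each study from raw reads, trim everything to the same ITS2 region, and combine at genus level.

- Remove primers and read-through with cutadapt.
- Quality trim with paired-end Trimmomatic, starting at SLIDINGWINDOW:5:20. Quality can collapse mid-read in some genera, such as Trichoderma, which then vanish during filtering and merging. How widely this happens is unknown, so compare genus counts with and without this step.
- Run DADA2 separately for each sequencing run, starting with maxEE = 2 and no fixed truncation, since ITS2 length varies.
- Extract ITS2 from merged, chimera-filtered ASVs with ITSx, then collapse identical sequences.
- Classify everything against one UNITE all-eukaryote release, so that non-fungal reads can be recognised and removed.
- Check settings against the two mocks, remembering that they can't validate the other studies.

Watch filtering and merging rates per sample, because 2x250 loses longer amplicons and trimming shortens the overlap further. If losses are substantial, try gentler trimming or repeat the analysis using forward reads for all nine.

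Primer bias will survive any processing, so calculate prevalence within studies at a common depth, perhaps 5,000 fungal reads if the curves support it. Define the core beforehand, for example as genera in half the samples of at least seven studies, spanning all three primer pairs. Then vary those thresholds and drop each study in turn. Many mangrove fungi lack genus names, so report the unassigned fraction and check 97% clusters for an unnamed core.

Allow three weeks for downloads and metadata, four for processing, and the rest for analysis. Start with a study that has a mock, and email authors about missing metadata now.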